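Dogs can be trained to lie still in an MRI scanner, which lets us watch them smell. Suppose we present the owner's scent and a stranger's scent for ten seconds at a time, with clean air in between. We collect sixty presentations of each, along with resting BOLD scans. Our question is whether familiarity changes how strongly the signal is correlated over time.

Ten seconds is too little for a scaling exponent, so we join equal pieces, each starting at scent onset, in order. That gives one series per scent per region. We demean it, take its running sum, and remove quadratic trends within windows of size s. The root-mean-square remainder is F(s). Average it over sessions, and the slope of log F against log s, across small scales straight in every condition, is H. This is detrended fluctuation analysis.

What would you compare it with? If you chose the uncut run, you might announce that the owner's smell makes the brain more persistent. Yet stitching alone tends to push H upwards, close to that of similarly stitched rest. That is not established in dogs, and strongly driven olfactory areas may be exceptions, so check the shift.

Compare owner with stranger, and both with rest cut into ten-second pieces, shuffled and matched in total length. Do it region by region, or a local effect will drown in the average. Read any difference as one of short-scale structure.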